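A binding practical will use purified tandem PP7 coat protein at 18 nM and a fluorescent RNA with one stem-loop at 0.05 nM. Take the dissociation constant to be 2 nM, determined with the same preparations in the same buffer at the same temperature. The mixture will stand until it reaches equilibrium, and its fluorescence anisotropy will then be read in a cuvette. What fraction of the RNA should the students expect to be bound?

Most people would put the dissociation constant into the binding equation, and here they would be right.

Let f be the fraction of RNA bound and P the free protein concentration. Complexes form at a rate proportional to k_on × P × (1 − f) and break at a rate proportional to k_off × f. At equilibrium these rates are equal. Rearranging, with Kd = k_off/k_on, gives f = P/(P + Kd).

Only the ratio of the rate constants survives. Multiplying both by a hundred would make each visit a hundred times shorter while leaving f unchanged.

Affinity does mislead when it is used to guess how long one protein stays. On a single loop of membrane-anchored mRNA in live U-2 OS cells, this protein remains for only about 3.6 s, and widely spaced frames miss most visits. The cuvette, however, reports equilibrium occupancy, and the Kd applies to these very conditions. No dwell measurement is needed.

Protein greatly exceeds RNA, so P is effectively 18 nM. Then f = 18/(18 + 2), and the students should expect 90% bound.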